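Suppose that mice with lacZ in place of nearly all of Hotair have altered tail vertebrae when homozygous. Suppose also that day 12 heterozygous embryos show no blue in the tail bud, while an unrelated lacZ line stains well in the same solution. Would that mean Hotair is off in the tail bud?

Check Hotair RNA in matching embryos before interpreting the blank. The phenotype requires only that gene function be lost. Staining also requires the inserted cassette to make enzyme in the right cells. The first therefore cannot guarantee the second.

Indeed, Hotair is expressed in the tail bud, yet the 2.3 kb replacement from exon 1 fails to report it. A 0.43 kb replacement from exon 2 gives both faithful embryonic staining and the same phenotype. If the RNA is present, attribute your blank to the allele and copy that whole exon 2 design.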